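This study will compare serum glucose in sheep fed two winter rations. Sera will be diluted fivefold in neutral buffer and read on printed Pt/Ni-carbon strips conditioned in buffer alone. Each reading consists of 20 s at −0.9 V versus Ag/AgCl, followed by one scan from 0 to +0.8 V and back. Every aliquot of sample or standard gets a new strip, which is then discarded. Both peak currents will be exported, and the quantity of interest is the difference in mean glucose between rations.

Analysis plan: Readings will be analyzed by ordinary calibration. Progressive signal loss is a concern when a Pt/Ni electrode is scanned repeatedly in glucose, plausibly because gluconate remains on oxidized nickel. Reuse would warrant about 60 s at −0.2 V between scans. Each strip here meets glucose for only one scan, so no earlier product can affect its reading. No cleaning hold or correction for reuse will be added.

For each strip, we will calculate R = |anodic current near +0.7 V / cathodic current near +0.5 V|. Standards on strips from the same lot will establish the detection limit and the linear range, within which we will fit R = a + bC, where C is glucose concentration. Serum glucose will be calculated as 5(R − a)/b. Samples above that range will be diluted further and remeasured, with the factor adjusted accordingly.

Blanks and spiked sera will check background and recovery. Replicate strips will be averaged for each animal, and we will report the difference between ration means with its 95% confidence interval.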